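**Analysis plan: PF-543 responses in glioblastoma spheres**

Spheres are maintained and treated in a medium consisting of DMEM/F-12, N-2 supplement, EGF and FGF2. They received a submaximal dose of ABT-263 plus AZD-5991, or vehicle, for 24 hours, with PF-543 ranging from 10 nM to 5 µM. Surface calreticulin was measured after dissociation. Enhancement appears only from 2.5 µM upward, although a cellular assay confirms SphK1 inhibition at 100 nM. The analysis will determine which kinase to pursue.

The medium contains no serum, and none of its ingredients supplies sphingosine-1-phosphate (S1P). In cultures containing ordinary FBS, external S1P may conceal the effect of blocking SphK1, so isoform assignment calls for delipidated serum. These spheres have no such supply. The dose response will therefore be interpreted directly, with no additional medium comparison.

For each independent culture, enhancement will be calculated as calreticulin with mimetics plus PF-543 divided by calreticulin with mimetics alone. Ratios will be plotted against dose with confidence intervals, and inhibitor-only samples will show whether PF-543 acts by itself.

The primary contrast will be 100 nM against no inhibitor. A ratio close to one at this dose, with SphK1 demonstrably inhibited, indicates that blocking SphK1 alone is insufficient here. Onset at 2.5 µM fits the range in which PF-543 engages SphK2, although an off-target action could also explain it.

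SphK2 will be the leading candidate, to be tested by knockout with and without 100 nM PF-543 in the existing medium. Micromolar ABC294640 will not count as confirmation because it engages both isoforms.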